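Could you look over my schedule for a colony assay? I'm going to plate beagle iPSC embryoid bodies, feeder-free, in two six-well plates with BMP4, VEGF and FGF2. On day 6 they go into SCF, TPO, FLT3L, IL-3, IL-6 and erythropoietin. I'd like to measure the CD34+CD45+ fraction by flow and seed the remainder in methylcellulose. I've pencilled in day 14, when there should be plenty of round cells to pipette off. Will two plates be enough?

Change the date before you worry about plate numbers, and harvest on day 7. With this protocol, double-positive cells are present mainly on days 6–7 and can no longer be detected by day 9. The round cells that keep building up become almost all erythroid, so a crowded day 14 well would mislead you.

I'd start by saving the floating cells at the medium change and combining them with the dissociated adherent layer the next day, though the best fraction isn't settled. Stain an aliquot, and seed the rest in cytokine-containing methylcellulose with 50 ng/mL canine GM-CSF. Expect mainly small erythroid colonies and a few macrophage or mixed ones. Day 7 works for colonies, but isn't proven to give more than a later harvest.

Your beagle line could differ in timing and yield. Set aside replicate wells for days 5–9 and 14, and count viable double positives per well using canine-reactive antibodies and isotype controls. Book day 7 unless those counts support another day, and add plates if you need more cells.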